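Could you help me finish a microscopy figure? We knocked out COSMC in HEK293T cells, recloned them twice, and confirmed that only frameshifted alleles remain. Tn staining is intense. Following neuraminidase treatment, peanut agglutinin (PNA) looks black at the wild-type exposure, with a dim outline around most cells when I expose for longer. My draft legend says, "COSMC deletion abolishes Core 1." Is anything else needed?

Replace "abolishes" with "strongly reduces." Those outlines could be genuine Core 1, since COSMC2, long considered a pseudogene, seems to keep a little C1GALT1 synthase functional without COSMC. Further recloning would not change that.

Image a neuraminidase-treated C1GALT1 knockout of your line beside the clone, using the same long exposure. Staining above that control probably represents Core 1. Then delete COSMC2 in your clone with gene-specific guides and see whether the outlines fade to the control level. Check this before naming the cause, as the mechanism has only limited, lectin-based support.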